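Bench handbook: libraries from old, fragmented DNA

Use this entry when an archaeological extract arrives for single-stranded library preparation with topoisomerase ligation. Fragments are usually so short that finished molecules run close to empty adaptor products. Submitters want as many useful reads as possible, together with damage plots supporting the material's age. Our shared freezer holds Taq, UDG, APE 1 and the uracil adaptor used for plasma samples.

1. Leave out UDG and APE 1. This matters most, because digesting dimers also attacks sample uracils. Even after copying, it can wipe out 3′ C-to-T while yield, mapping and 5′ damage look healthy.
2. Use a short, 5′-phosphorylated first adaptor whose uracil near the 5′ end is replaced by dSpacer. This curbs dimers without digestion. Specify HPLC purification, since unphosphorylated contaminants probably feed dimer formation.
3. Ligate and copy with Taq, which reads through uracil. Attach the second adaptor and purify.
4. Give the PCR mix five minutes at 72°C before denaturing, because the copy needs fill-in. Amplify with a uracil-tolerant polymerase so that damaged templates are accepted.
5. Process a blank and a dilution series. The blank checks that suppression works without APE 1. The dilutions show where dimers break through, as dSpacer underperforms digestion at the lowest inputs.
6. Sequence lightly and confirm a C-to-T rise at each end, because this guidance has had little testing. If an older, digested library shows only the 5′ rise, remake it without UDG before questioning the specimen.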